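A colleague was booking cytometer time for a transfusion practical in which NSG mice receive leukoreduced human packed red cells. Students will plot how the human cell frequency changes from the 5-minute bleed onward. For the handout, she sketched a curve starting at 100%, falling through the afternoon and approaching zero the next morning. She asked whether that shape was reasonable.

Her sketch is reasonable. A climb above 100% is expected when NSG mice receive unwashed, leukocyte-enriched whole blood, because cells sequestered before the 5-minute bleed apparently return over the next few hours. Her product is leukoreduced packed cells, which decline without that rebound. She can divide each frequency by the same mouse's 5-minute value and expect a fall to half in roughly 4 hours, with wide variation. The axis should read "percent of the 5-minute value," since some of the dose has already left by then. The practical can proceed as planned.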